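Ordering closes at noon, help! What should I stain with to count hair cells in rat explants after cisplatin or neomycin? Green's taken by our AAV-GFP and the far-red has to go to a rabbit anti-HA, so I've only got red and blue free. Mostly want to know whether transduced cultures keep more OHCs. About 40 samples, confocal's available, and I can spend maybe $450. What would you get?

Get mouse monoclonal anti-myosin VIIa (DSHB clone 138-1, concentrate), an Alexa Fluor 568 anti-mouse secondary cross-adsorbed against rat and rabbit, and DAPI for blue. That should fit within $450 and cover 40 samples, though check shipping. Avoid the popular rabbit anti-myosin VIIa, which would clash with your anti-HA.

Fix in 4% PFA for 20 to 30 minutes, then block in 5% serum with 0.3% Triton. Start with the primary at 1:100 overnight at 4°C, followed by secondary at 1:500 for two hours and DAPI at 1 µg/mL. Try it on a spare explant first, and make sure your far-red secondary is adsorbed against mouse.

If DSHB can't ship in time, get a mouse anti-myosin VIIa validated in rat from your usual supplier. Red phalloidin is the cheap fallback, but it may modestly overestimate survival after cisplatin, which can leave bundles with no cell body. If you use it, check for an OHC nucleus beneath each bundle.

Take z-stacks and count myosin VIIa-positive OHCs with intact nuclei per 100 µm at matched positions, blind to treatment. Count all OHCs whether or not they are green, since dying cells lose GFP, and compare against a control vector with the explant as your n.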